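A hasty reader, seeing a fungus tolerate two calcineurin inhibitors, would decide that it barely needs that enzyme. Yet deleting the gene harms it far more. Both drugs possibly stall at the same step, such as entering the cell.

Antibodies from rival suppliers can also concur on an incorrect protein band, probably through binding overlapping regions. Switching products helps little in either case if the replacement has the original's weakness, whereas removing the target provides a different kind of evidence.

Exercise.

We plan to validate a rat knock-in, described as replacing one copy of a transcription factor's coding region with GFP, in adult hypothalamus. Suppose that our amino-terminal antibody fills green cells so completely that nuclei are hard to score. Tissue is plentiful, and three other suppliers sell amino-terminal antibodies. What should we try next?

Solution. The available substitutes all recognise the same region, so they could reproduce one mistake. Just as the blot antibodies may share an unintended target, these may all bind a native fragment left on GFP. Their agreement would then falsely vindicate the reporter.

A nominal replacement can retain such a fragment in frame, and cytoplasmic staining is grounds to suspect it. Check whether wild-type staining is nuclear, then sequence and translate the junction from the 5′ untranslated region into GFP. Express any fusion in other cells and stain it. If it reacts, set the overlap aside and validate with an antibody against a region missing from the fusion.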